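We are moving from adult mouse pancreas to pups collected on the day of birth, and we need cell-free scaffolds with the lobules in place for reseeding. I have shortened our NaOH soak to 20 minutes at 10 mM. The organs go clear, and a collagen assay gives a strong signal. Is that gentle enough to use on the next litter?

Newborn pancreatic matrix appears to rely on its cells for support, so even that soak can collapse it while leaving collagen behind. Stabilize it first. Before any solvent or lysis, shake each freshly dissected organ for 5 minutes at room temperature in fresh 5 mM EDC hydrochloride, a carbodiimide crosslinker, in 0.1 M MES, pH 4.7. Rinse well with ultrapure water, then decellularize. The evidence is qualitative, so compare against native and uncrosslinked tissue, looking for open acini and continuous laminin. Confirm that nuclei and E-cadherin disappear before reseeding.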